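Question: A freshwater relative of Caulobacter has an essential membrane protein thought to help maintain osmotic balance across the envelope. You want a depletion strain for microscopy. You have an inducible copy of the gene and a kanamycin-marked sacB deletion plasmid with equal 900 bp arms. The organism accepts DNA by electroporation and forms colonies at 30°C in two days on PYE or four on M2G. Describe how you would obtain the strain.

Model answer: The gene being placed under artificial control helps the cell cope with its surroundings, so the surroundings are part of the design. Induced expression need not match native expression. A mismatch that is harmless in an established culture may become fatal while cells are being transformed and selected.

Here the relevant stress is osmotic, and PYE has the lower osmolarity. Choosing it for speed might remove the desired recombinants, leaving only cells that retain the native gene. One might then decide, wrongly, that the strain cannot be made.

The precedent is the Caulobacter crescentus glucan synthase OpgH. Its depletion strains should be built in M2G with inducer, since PYE can defeat construction while supporting normal induced growth afterwards. The cause is probably osmotic, but the evidence is qualitative, so for a different gene it justifies trying both media.

I would therefore run two constructions from the first electroporation, installing the inducible copy and then deleting the native one. One would stay entirely in M2G and the other in PYE, with inducer during recovery, integrant selection, outgrowth, sucrose counterselection and patching. From each I would genotype about 24 sucrose-resistant, kanamycin-sensitive colonies using primers outside the arms, and confirm that any deletants depend on inducer. If PYE gave none, I would stop screening it and wait for the slower M2G plates. If only M2G succeeded, I would also use it for every later addition to the strain.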